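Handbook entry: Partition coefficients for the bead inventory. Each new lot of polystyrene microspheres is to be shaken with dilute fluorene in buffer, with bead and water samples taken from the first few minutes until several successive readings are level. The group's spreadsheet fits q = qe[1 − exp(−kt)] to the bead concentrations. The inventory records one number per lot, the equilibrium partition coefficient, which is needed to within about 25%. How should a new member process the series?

Use the spreadsheet as it stands. Its equation causes trouble when rate constants are being estimated or compared. Organics often enter polystyrene with a quick initial rise and then a slower climb, and one exponential through zero blends the two, giving a k that can be twofold or even tenfold above the fitted slow-phase value. This procedure, however, records only a partition coefficient from a curve that has levelled off. For that purpose the usual fit comes within roughly 10% of a model that treats the early rise explicitly, comfortably inside the inventory's tolerance.

1. Subtract the blanks and express each reading as fluorene per mass of dry beads. This puts lots weighed out in different amounts on the same basis.

2. Plot the series and confirm that the last readings are level. The plateau anchors the answer, so continue any run that is still climbing.

3. Check the water samples. Keep the bead dose low enough that the dissolved concentration falls by no more than 10%, since the fit treats the exposure as steady. Stay within the range where sorption is proportional to concentration, so that a single coefficient is meaningful.

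4. Fit q = qe[1 − exp(−kt)] in the ordinary way and compare qe with the final readings. This catches entry errors and failed fits. Some misfit in the first few points is no reason to reject the run, because the quantity wanted is the final level.

5. Divide qe by the dissolved concentration at equilibrium, Cw, to obtain K = qe/Cw. With qe in µg/kg and Cw in µg/L, K is in L/kg.

6. Average the replicates and note the temperature and buffer, because the coefficient depends on both.

Extra kinetic models would not change the entry enough to matter. Enter K from the usual fit and release the lot for use.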